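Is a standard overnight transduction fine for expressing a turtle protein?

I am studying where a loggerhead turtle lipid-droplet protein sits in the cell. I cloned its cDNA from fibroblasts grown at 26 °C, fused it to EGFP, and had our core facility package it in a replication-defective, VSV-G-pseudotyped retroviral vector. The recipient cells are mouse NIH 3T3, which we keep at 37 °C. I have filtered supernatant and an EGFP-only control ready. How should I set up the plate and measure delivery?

Yes, use the standard procedure in your normal incubator.

Infection temperature needs a separate decision when the recipient cells grow cool. Turtle fibroblasts at 26 °C, for example, are transduced poorly by mammalian retroviral vectors, and can benefit from spending just the infection period at 37 °C. Your recipients are mouse cells that live at 37 °C already. The origin of the insert does not alter the conditions the vector needs, so there is no reason for a temperature shift or a temperature pilot.

Follow these steps under your biosafety level 2 procedures.

1. Seed a six-well plate the day before, aiming for around 40% confluence at infection. The cells should be actively dividing.
2. Assign two wells to the fusion and two to EGFP alone. Keep one for polybrene without vector, and leave one untreated.
3. Mix supernatant and complete medium in equal volumes, add polybrene to 4–8 µg/mL, and put 2 mL in each vector well. Treat this as a starting dose.
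4. Leave the plate for about 16 hours at 37 °C in humidified 5% CO₂.
5. Remove the inoculum, feed with 2 mL of fresh medium, and carry on in the same incubator. Split the cells if they approach confluence.
6. At about three days, run flow cytometry, setting the gate with the untreated well. Divide live green cells by all live cells to get the efficiency.
7. Confirm a fusion of the expected size by western blot before interpreting its location.

If both vectors give few positives, check their titres and the health of the culture. If only the fusion is dim, look at that preparation's titre and at the construct's expression. If the polybrene-only cells look unwell, reduce the polybrene. For imaging, favour moderately fluorescent cells, since heavy overexpression can send a protein to the wrong compartment.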